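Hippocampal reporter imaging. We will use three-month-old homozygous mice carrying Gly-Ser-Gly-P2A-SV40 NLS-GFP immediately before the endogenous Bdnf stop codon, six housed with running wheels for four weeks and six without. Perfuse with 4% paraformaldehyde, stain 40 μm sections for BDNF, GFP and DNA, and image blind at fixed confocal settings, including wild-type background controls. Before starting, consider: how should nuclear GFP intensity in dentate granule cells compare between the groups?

Let's start with what we are counting. Each ribosome that translates Bdnf and continues through P2A should release one GFP, which collects in the nucleus of that cell. BDNF itself is shipped away, largely into the mossy fibers, so nuclear GFP reports recent synthesis. Running raises Bdnf expression in the dentate gyrus, and four weeks is ample time for GFP to follow.

Now suppose we got the wrong answer with clean wild-type backgrounds. Those controls cannot see whether P2A separated the proteins. A fusion would follow BDNF's signal peptide into the secretory pathway, where the NLS is useless, and we would lose nuclear signal. However, P2A with a Gly-Ser-Gly linker generally works efficiently, including in neurons. If roughly a tenth stayed fused, both groups would lose that tenth and their ratio would hold. To erase a 50% rise, running itself would have to cut the yield of free GFP by a third, and we have no reason to expect that. Wholesale failure would show up as empty nuclei, with any GFP tracking the BDNF stain.

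We might also wonder whether the P2A residues left on BDNF impair it, since homozygotes have no untagged copy. That would have to be severe enough to stop the mice running or blunt activity-driven transcription. BDNF generally tolerates short C-terminal tags, its promoters are intact, and both groups carry the same allele, so this is unlikely to change the direction.

We should therefore expect brighter nuclear GFP in the runners' granule cells, as a rough estimate by tens of percent up to twofold. Cells will vary widely in both groups, so we should see an upward shift in overlapping distributions and a higher mean per mouse, probably alongside stronger mossy fiber BDNF staining.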